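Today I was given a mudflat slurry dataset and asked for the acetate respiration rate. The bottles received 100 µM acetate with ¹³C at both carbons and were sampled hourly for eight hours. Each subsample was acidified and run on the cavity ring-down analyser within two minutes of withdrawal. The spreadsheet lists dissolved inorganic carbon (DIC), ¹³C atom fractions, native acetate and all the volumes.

Could any of this ¹³CO₂ have formed after sampling? That happens when vials sit with leftover labelled substrate and cells outlast the preservative. These were measured within two minutes, so there was no storage period, and I can take the readings as they stand.

I'll calculate excess ¹³C as DIC × (sample atom fraction − natural atom fraction) and regress it against time, accounting for withdrawals, headspace CO₂ and slurry dilution. Dividing by the labelled fraction of the acetate pool then gives me the rate of acetate carbon respiration.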